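A microbiologist would expect longer feeding with labelled formate to put more label into yeast. Yet in non-growing cells with no other energy source, label in free metabolites can peak and fall, probably because starvation lets old carbon dilute it.

An ecologist might likewise expect antibiotics to leave a lasting mark on fish-tank bacteria. After low doses end, however, the water can soon resemble untreated water, possibly through flushing. In both cases, a late sample understates something that really happened.

**Exercise.**

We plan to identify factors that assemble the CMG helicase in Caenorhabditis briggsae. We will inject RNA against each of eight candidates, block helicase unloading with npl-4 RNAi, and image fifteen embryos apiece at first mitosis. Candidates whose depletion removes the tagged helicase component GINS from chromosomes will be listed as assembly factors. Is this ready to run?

**Solution.** An early event is being judged from its remains, which may disappear during the wait. Bound GINS corresponds to the label or bacterial shift, and mitosis to the late sample. In C. elegans, depleting the activator SLD-2 permits GINS recruitment yet leaves little mitotic CMG, possibly because inactive helicase is unstable. Suspect that this list would also include activators.

Revise the plan, since mitotic loss cannot establish failed assembly. Omit npl-4 RNAi and film from the end of meiosis II. In C. elegans, both defects prolong condensation, but GINS is absent from those chromosomes when assembly fails and persists when activation fails. First check that cdc-45 and sld-2 depletions, respectively, reproduce these patterns in C. briggsae.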